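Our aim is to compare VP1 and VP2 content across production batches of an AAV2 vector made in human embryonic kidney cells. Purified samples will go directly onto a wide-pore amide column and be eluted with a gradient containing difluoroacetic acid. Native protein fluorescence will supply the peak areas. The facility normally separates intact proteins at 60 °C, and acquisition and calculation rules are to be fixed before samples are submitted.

Fluorescence areas arise when software cuts a continuous trace into segments and assigns each to one protein. Where neighbors overlap, signal lands in the wrong segment. For AAV2 at 60 °C, VP2 gains at VP1's expense, leaving the VP1:VP2 ratio around half as large and sometimes inverting their order of abundance. Replicate injections simply repeat the error.

Acquisition will therefore take place at 25 °C, where the valley between the two falls almost to baseline. One hunch is that cool proteins settle more readily into the water held on the packing, and another is that they change shape.

We will integrate VP3, the minor peak after it, VP1 and VP2. We suspect the minor peak is a VP3 variant, and will list it separately. Apparent copies per capsid will equal 60 times each peak's fraction of the four-peak total. Deconvoluted intact mass spectrometry will provide a check on rank order.

Only injections acquired at 25 °C will enter the batch comparison.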